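Restaining an insect brain section after protease digestion looks pointless, since the antibody's targets have been chopped up. Yet in expansion microscopy, a second staining can brighten the image considerably, possibly because fragments of the target or the first antibody remain.

Likewise, formaldehyde might be expected to erase viability staining in tuberculosis bacteria. It kills them, but dyes applied beforehand stay readable, for unknown reasons, and healthy cultures score almost entirely live. In both cases, detection needs less than the treatment destroys.

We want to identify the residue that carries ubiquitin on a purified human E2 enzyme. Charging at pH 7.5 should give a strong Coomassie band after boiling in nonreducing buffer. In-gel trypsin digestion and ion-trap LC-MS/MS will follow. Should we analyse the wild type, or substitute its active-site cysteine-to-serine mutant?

Substitution assumes that processing wipes out the direct evidence. When signal is plentiful, however, a readable remnant often persists.

| Case | Treatment | What detection needs |
|---|---|---|
| Brain | Protease | Some binding sites |
| Bacteria | Fixative | Retained dye |
| E2 | Heat and digestion | Some peptide bearing ubiquitin's diglycine remnant |

The chemistries differ, but dropping the wild type would similarly discard obtainable evidence, here of the native bond.

Analyse the wild type, with the mutant as a companion standard. With abundant conjugate, both the cysteine thioester and the serine ester can survive well enough for identification. Charge each for 30 minutes at 37 °C, include no-ATP controls, omit DTT and iodoacetamide, and search for +114.0429 Da on cysteine, serine, threonine and lysine. Heat and long alkaline incubations can still cause losses, so denature scarce samples in SDS at room temperature, and consider a short pH 5 digestion with Arg-C Ultra and Lys-C for missing sites.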